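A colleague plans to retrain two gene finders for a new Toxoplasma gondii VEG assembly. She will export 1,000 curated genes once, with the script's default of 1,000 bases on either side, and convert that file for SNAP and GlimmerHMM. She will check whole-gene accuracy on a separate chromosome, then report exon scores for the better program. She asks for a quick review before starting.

The export needs one change: SNAP should get 250-base flanks.

Identical files look fair, but the programs respond differently to the DNA around training genes. When SNAP learns from 500 to 1,000 T. gondii genes, going from 250 to 1,000 bases per side removes up to about ten percentage points from both exon sensitivity and specificity. That is enough to undo the gain from quadrupling the training set. GlimmerHMM's exon scores stay almost level. Her whole-gene check could easily miss the damage, since that score barely changes for SNAP.

Long flanks might distort SNAP's model of intergenic DNA, or export errors might leave genes mislabeled or rejected. Neither idea has been tested, but the shorter flanks help without our knowing why.

She should proceed as follows:

1. Set the test chromosome aside and confirm that none of the training genes lies on it.
2. Export the genes with 250 bases on each side for SNAP.
3. Export the same genes with 1,000 bases on each side for GlimmerHMM. Giving it the short export would cost roughly five points of per-nucleotide accuracy at this training size.
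4. Inspect both exports, repairing wrong coordinates and any genes that the training tools reject.
5. Train each program on its own file and predict genes on the test chromosome.
6. Score within curated genes, accepting an exon only if both boundaries match. Sensitivity is correct exons divided by curated exons, and specificity is correct exons divided by predicted exons.
7. Report both scores for both programs, along with their flank lengths.

She should expect SNAP to get more than half of the exons wrong even after the change, so that alone would not signal a broken run. With the two exports in place, she can go ahead and compare the programs on their exon scores.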